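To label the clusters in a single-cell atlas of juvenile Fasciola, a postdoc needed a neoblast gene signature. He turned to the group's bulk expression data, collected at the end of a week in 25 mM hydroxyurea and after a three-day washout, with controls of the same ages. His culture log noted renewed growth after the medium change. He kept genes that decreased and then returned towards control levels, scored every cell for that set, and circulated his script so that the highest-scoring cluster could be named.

The signature should be rebuilt before any cluster is named. His filter assumes that dividing cells came back, but at three days after this regimen they are expected to remain scarce despite renewed body growth. He has probably excluded neoblast genes and retained growth or stress-response genes, which could put the label on the wrong cells.

He should express each transcript as a ratio to its same-age control at both times, then inspect nanos and argonaute. He also needs a final 24-hour EdU pulse in treated and control worms at each stage, repeating the culture if necessary. Provided that labelling and markers stay suppressed, the new signature should contain genes that fall with the markers and remain down. He can then rescore the atlas and test the leading cluster's genes by in situ co-localisation.

Little evidence exists on recovery, and the persistently low expression is inferred from nuclear counts, which is why the pulse matters. His original filter would be justified only under a regimen where EdU labelling demonstrably resumes.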